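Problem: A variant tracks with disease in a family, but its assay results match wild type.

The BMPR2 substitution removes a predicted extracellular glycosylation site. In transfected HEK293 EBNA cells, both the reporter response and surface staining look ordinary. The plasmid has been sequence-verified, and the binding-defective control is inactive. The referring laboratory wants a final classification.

Possible cause: The host may be tolerating a receptor that fails elsewhere. Production lines may fold borderline proteins unusually well, in which case knocking out endogenous receptors will not help. Binding-defective controls fail regardless of host, and normal binding by purified protein does not clear the variant either.

Remedy: Change the cells before making a call.

1. Repeat in endothelial cells and an unrelated non-production line, with matching constructs, timing and readout. Use subsaturating DNA, serum starvation and unstimulated wells.
2. Include wild-type, empty-vector, benign and binding-defective controls. Add a mild glycosylation mutant if available, and accept no normal calls from a host that misses it.
3. Score transfection-corrected signals as (variant − empty vector)/(wild type − empty vector), using each host's controls to set cutoffs.
4. Report two passes as normal, two failures as damaging, and other outcomes as host-dependent or indeterminate.

This effect is sparsely documented and its mechanism is unproven. To check it, run HEK293 EBNA in parallel and compare signalling, surface-to-total receptor ratios and glycan maturation.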